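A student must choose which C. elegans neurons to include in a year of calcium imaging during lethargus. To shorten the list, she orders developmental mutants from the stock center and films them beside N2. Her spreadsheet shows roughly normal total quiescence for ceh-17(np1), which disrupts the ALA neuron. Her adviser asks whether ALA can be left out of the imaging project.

Dropping ALA now would discard a neuron that contributes to lethargus sleep.

**1. Why could the spreadsheet mislead her?**

The distributed ceh-17 strain also carries fln-2(ot611). Its background conceals reduced quiescence, which becomes visible after outcrossing. The fln-2 allele remains only a candidate suppressor until it is reintroduced alone.

**2. What should she do before shortening the list?**

She should genotype fln-2 in all her strains, including mating males, and backcross to verified N2, keeping np1 and losing ot611. She should then film N2, stock and outcrossed worms together and compare quiescent fractions. She should also regress each sleep bout's duration on the preceding motion bout's duration, testing for a genotype interaction while accounting for repeated bouts per worm. Longer activity normally brings longer sleep, and this response is impaired in both mutant backgrounds.

**3. Would a deficit establish that ALA is responsible?**

It would not, because SIA neurons also express ceh-17. Rescue would support the gene's role, while implicating ALA requires a cell-specific manipulation such as ablation.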